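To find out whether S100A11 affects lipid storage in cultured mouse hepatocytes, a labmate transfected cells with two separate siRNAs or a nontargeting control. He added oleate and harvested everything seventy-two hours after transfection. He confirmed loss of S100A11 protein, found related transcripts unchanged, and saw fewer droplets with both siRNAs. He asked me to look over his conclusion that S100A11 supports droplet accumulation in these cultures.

His conclusion is reasonable. I considered whether S100A10 protein might have fallen too, as it can when S100A11 is suppressed in mouse liver for a month or more. That loss escapes qPCR and may inflate fibrosis benefits or disguise tumor protection.

However, he harvested cultured cells after three days, and silencing that brief leaves S100A10 protein intact in hepatocyte cultures. His claim also concerns only those cultures. He has no reason to add an S100A10 knockdown or restoration group.

I told him to finish normally. He should confirm comparable viability, calculate droplet area per cell, and compare each siRNA with the control, using independent cell preparations as replicates. Target loss and agreement between the siRNAs support his wording.

A later long-term animal project would need its own check, since evidence for the coupling is sparse and labs report conflicting effects of S100A10 on steatosis. He would then blot the treated livers and, if S100A10 fell, silence it alone. The present figure can go ahead.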